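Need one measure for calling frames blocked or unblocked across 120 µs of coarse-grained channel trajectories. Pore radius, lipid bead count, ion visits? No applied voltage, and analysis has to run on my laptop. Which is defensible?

Use lipid bead count inside the pore. It directly measures the obstruction and is cheap enough for a laptop. Ion visits are too sparse without voltage to classify individual frames, while pore radius is slower to calculate, depends on assumed bead sizes and misses the block unless lipids are included.

- Define a cylinder that follows the pore, using backbone rings above and below the cavity as its ends. A radius of 0.5 to 0.8 nm is a reasonable start, adjusted to exclude tails resting in side openings.

- Count all lipid beads inside it about every nanosecond. MDAnalysis can stream those 120,000 frames, and it will be faster if you first make the protein whole, centre it and strip the solvent.

- Plot a histogram of the counts and put the threshold in the trough between empty and occupied populations. Separate entry and exit thresholds suppress flicker. If there is no trough, report the distribution too.

- Validate on a few hundred frames with solvent retained. Blocked frames should show a break in the water column. If they do not, restrict the count to the narrowest section.

Report the blocked fraction with uncertainty across replicas or long time blocks, and show that shifting the threshold by a bead or two preserves your conclusion. Call the states "lipid-occluded" and "unoccluded", since a pore free of lipid does not necessarily conduct.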